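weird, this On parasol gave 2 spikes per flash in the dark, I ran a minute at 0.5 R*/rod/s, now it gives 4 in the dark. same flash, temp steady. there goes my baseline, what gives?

My best bet is a real aftereffect of the background. In a fully dark-adapted primate retina, the On pathway thresholds small signals, probably at the cone bipolar output. Dim light relieves that threshold, and the relief can outlast the light even with negligible bleaching, so the same weak flash gives more spikes back in darkness. It needn't mean the cell is going bad.

While you still have it, I'd check these in order:

1. Test for a changed threshold with a short flash family, say a quarter, half, one and two times your current strength, with 20 to 30 repeats each. A nearly linear curve, with the weakest flashes gaining most against any earlier data, fits this explanation. More spontaneous firing would support it too.
2. Look for drift in the original dark trials. If responses were already climbing, the prep was probably still settling, and you should wait for a plateau.
3. Check the counting. Subtract spontaneous spikes and inspect the raw traces, since an improving loose seal can reveal spikes you were missing. If you only have a few trials, 2 versus 4 could also be noise.

Then confirm that the LED really returned to its original off level. You can leave it dark for 5 to 10 minutes, probing sparsely, to see if the response comes back to 2, but the recovery time isn't well known. If it stays at 4, don't spend the whole recording waiting, because it may not reverse in an isolated piece.

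Your first block is still your dark-adapted baseline, provided it was stable. Keep the later one separately as darkness after light, and don't average them. For the rest of this cell, track drift by bracketing each background with a fixed flash on a reference background near 0.05 R*/rod/s. The threshold is already relieved there, so weak responses are linear and more repeatable, whereas dark probes mix drift with light history.

In future, collect everything that needs true darkness before showing any background, and mount a fresh piece when you need that state again, since the neighboring cells saw the light too.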